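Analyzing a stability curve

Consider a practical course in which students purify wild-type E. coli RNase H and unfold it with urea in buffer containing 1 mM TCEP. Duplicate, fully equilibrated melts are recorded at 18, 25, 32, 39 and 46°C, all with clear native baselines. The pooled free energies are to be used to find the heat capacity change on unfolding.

Below 15°C, this protein's apparent ΔG stays level where it should decline, and including such measurements makes ΔCp too small. The present series begins at 18°C, so it contains none, and the ordinary analysis applies.

Fit all five temperatures, in kelvin, to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts is the temperature of greatest stability and ΔHs is the unfolding enthalpy at that point. Look over the residuals as usual, resample the replicates to obtain an uncertainty, and report ΔCp from the complete set.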